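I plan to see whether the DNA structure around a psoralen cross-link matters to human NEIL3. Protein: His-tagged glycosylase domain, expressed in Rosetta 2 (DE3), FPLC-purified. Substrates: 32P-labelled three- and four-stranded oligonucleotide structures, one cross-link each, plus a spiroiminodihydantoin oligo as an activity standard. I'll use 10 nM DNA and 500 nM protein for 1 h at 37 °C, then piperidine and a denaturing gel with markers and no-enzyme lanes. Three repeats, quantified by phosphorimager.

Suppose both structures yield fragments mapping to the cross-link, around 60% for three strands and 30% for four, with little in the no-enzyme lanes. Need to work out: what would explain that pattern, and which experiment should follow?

Your label starts in an annealed structure, and any four-stranded material missing a strand would behave as three-stranded substrate. To explain all of the 30%, about half would have to be misassembled, which is unlikely with good annealing and easily checked on a native gel.

Next it meets the protein. Host glycosylases such as Nei could contribute, and 0.1% contamination would be 0.5 nM. However, they are scarce relative to overexpressed protein, should be depleted by purification, and would need repeated turnovers on a bulky lesion. NEIL3 is much the likelier source, although your spiroiminodihydantoin standard cannot distinguish them.

Released bases leave abasic sites, which piperidine converts to breaks. Hot alkali can also damage psoralen adducts, but your quiet no-enzyme lanes exclude that as the main source. The fragments therefore report base excision on the labelled strand, while unhooking on the other side may appear as a different band.

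The best explanation is that NEIL3 unhooks both structures and favours the three-stranded one, probably because its cross-linked base is easier to flip out. Follow with single-turnover time courses at several protein concentrations, labelling each cross-linked strand in turn and including an identically purified inactive mutant. That will show whether 60% versus 30% reflects binding, excision rate or the reactive fraction of substrate.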